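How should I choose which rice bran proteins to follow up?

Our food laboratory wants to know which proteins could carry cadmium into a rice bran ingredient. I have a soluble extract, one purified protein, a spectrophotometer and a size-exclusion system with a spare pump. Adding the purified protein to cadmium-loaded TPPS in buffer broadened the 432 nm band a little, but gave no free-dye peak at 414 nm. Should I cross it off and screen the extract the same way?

Keep it on your list and repeat with 0.1% SDS. Proteins can bind the dye after it loses cadmium, shifting its absorbance toward 432 nm, so a real binder can look negative. SDS suppresses that interaction, whereas adding more protein is likely to make it worse.

1. Make the reagent with final concentrations of 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Wait for the 432 nm band, then add SDS to 0.1%.
2. Measure the interference using four cadmium-free cuvettes: dye alone, dye with protein, dye with SDS, and dye with both. Start at 0.1% SDS, and settle on the lowest level that holds the peak at 414 nm at your highest protein load.
3. Test the purified protein at about 0.05 mg/mL, keeping those final reagent concentrations. Scan from 400 to 450 nm. Binding appears as more absorbance at 414 nm and less at 432 nm than in a protein-free blank.
4. Run 0.1 mg/mL lysozyme as a nonbinding control. Also add EDTA with your rice protein present and check that the 414 nm peak appears. EDTA by itself tells you nothing about masking.
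5. Separate the extract without detergent and pump in the reagent after the column. Follow protein at 225 nm and released dye at 414 nm. Mixing dilutes the SDS and can change the pH, so verify dye recovery and complex stability at your actual flow ratio.
6. Collect fractions in another run with no reagent. Confirm hits and any negatives that matter without dye or detergent, for example by isothermal titration calorimetry.

The answer is qualitative, and the recipe has been tried on very few samples, so step 2 is your evidence that it suits rice bran. Proteins have not been shown to stay folded under these conditions. You may still miss detergent-sensitive, weak or slow binders, and the surplus cadmium can fill scarce sites without freeing any dye.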